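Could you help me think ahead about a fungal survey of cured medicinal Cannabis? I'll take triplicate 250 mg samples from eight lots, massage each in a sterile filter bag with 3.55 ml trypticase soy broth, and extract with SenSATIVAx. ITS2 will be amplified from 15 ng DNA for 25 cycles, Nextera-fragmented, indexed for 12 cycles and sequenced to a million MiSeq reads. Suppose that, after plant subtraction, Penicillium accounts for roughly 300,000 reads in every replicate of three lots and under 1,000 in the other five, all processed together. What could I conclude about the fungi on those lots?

You could conclude that three lots carry Penicillium DNA, and that it makes up a far larger share of the amplifiable ITS2 in those lots than in the other five. It accounts for about 30% of total reads against less than 0.1%, a reproducible difference of at least 300-fold.

With 37 cycles of amplification, it is natural to wonder about stray DNA from bags, tubes or reagents. However, all 24 samples were processed together. Shared contamination would appear across lots, and sporadic contamination would not pick out all three replicates of exactly three lots. The five low lots put the shared Penicillium background at roughly 1,000 reads or fewer, far too little to explain 300,000.

Report the three lots as strongly positive for Penicillium and the others as having trace or background levels. Keep the identification at genus level, since ITS2 separates many Penicillium species poorly. The read counts describe relative DNA abundance, so they do not translate into viable counts per gram or mycotoxin content.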